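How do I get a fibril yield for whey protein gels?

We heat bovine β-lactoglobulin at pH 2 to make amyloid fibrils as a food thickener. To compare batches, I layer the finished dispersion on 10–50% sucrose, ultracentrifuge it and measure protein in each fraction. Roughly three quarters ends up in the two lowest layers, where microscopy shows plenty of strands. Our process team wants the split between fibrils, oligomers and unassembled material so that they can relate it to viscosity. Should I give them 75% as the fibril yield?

That figure could be too high. Dense oligomers can finish in the same layers as fibrils, and seeing strands there cannot tell you what share of the mass they carry. Remove and measure the fibrils first, then use your gradient on what remains.

1. Mix the dispersion gently, without sonicating, and set some aside as the total.
2. Spin a known volume in its own acidic solution, with no sucrose, for 30 minutes at 100,000g. The aim is to bring down fibrils while leaving oligomers, including dense ones, in the liquid.
3. Assay the supernatant and total by HPLC or densitometry. Their concentration ratio is the soluble fraction, s.
4. Put the supernatant straight onto a 10–50% step gradient for 4 hours at 113,000g. Give unspun dispersion, unheated protein and preformed fibrils their own tubes.
5. Measure every fraction down to the tube floor by SDS-PAGE, adjusting for volume. Hot acid cleaves this protein, so count fragments too, and use HPLC if the gel loses them.
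6. Find m, the proportion of recovered supernatant protein lying where the unheated control runs. Treat all deeper material as oligomer, even at 50% sucrose.

Your yield is then 100 × (1 − s) percent. Unassembled material is 100 × s × m percent, and oligomers are 100 × s × (1 − m) percent. Small or unstable oligomers may register as unassembled. The three figures inevitably add to 100, so also compare the mass recovered with the mass loaded.

The evidence for this overlap comes mostly from a single γ-synuclein variant, and whey may behave differently. Validate the spin by confirming that it clears your fibril control, and compare negative-stain images of the bottom fraction with and without pelleting. If short strands persist afterward, spin longer. Look at the pellet as well, and call it pelletable material unless it is clearly fibrillar.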